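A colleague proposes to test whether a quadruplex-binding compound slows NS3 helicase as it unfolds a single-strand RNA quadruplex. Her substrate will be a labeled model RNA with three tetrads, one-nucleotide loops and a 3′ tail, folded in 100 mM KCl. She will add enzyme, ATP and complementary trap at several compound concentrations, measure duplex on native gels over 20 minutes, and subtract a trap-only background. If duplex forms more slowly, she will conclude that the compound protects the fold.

Trapped duplex is the same whether its RNA came from a one-strand quadruplex or from one built of several strands. That matters for this plan, because a short-loop model RNA of this design forms both in potassium. With NS3, duplex accumulates substantially while the intermolecular band declines, and the intramolecular band does not measurably fall. A compound could therefore reduce duplex without protecting the intended fold at all. Her background subtraction will not help, as the enzyme takes apart more intermolecular material than the trap does by itself.

Why does the intramolecular band persist? Probably the short-loop fold is too stable for NS3, though it might refold before capture or be replenished by released strands. She need not settle that, since in each case there is no net loss for a compound to slow.

I would revise the work as follows.

1. Identify the bands using folded RNA without protein and a duplex marker.

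2. Begin without compound. Sample reactions with and without NS3 from time zero onward.

3. Express each species as a fraction of all RNA in its lane, counting the slow bands.

4. Calculate the starting intramolecular fraction minus the final one, and subtract the same quantity for trap alone. This determines whether there is any unfolding to inhibit.

5. Set the duplex gain beside the intramolecular loss. A reproducible surplus of duplex shows that another species is supplying it.

6. If step 4 shows enzyme-dependent loss, repeat both time courses at each compound concentration and compare how quickly the intramolecular fraction falls.

With this substrate, she should expect to record no detectable net intramolecular unfolding, and any drop in duplex should be described only as reduced duplex formation. Approve the compound-free run now, and make the protection experiment conditional on an intramolecular band that NS3 actually depletes.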